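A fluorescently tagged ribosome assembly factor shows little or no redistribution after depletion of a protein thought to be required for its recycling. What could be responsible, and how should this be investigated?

The commonest explanation is incomplete depletion, since a little of a recycling enzyme can sustain many rounds of release. I'd consider these causes in order:

1. Too much protein remains. Measure it in the cells you image, as mRNA can fall long before protein does. Aim for at least 80 to 90% loss, extending treatment or switching to a degron or inducible knockout if necessary.

2. The reporter hides the change. Overexpression creates an unbound pool, cleavage releases free fluorophore, and a tag can prevent particle binding. Check size by western blot, test complementation, and use native expression or tag the other end. Some reporters, such as RPL24C-YFP in Arabidopsis roots, are strongly cytoplasmic even with their own promoter, and that signal can fall despite blocked release. If control cytoplasm rivals the nucleolus, use a normally nucleolar factor whose release depends on the same step (YFP-NOG1-1 in that case).

3. The timing is wrong. Early samples retain activity, whereas arrested cells make few new particles on which to trap the factor. Take four or five time points spanning the onset of slow growth.

4. The measurement is insensitive. Signal leaving a small nucleolus is greatly diluted in the cytoplasm. Use background-subtracted cytoplasmic intensities and cytoplasmic to nuclear ratios from unsaturated confocal images, across three independent experiments. Nuclear loss alone also raises the ratio.

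5. The model is wrong. A paralogue may compensate, or release may depend on another protein. Try co-depletion and a second reporter. Also consider where release occurs, since a factor trapped in its usual compartment will not appear to move.

Start by reanalysing existing images and blotting for both target and reporter. Then run the time course with a positive control known to trap your factor, such as diazaborine for Rlp24 in budding yeast. If that also fails, the reporter or imaging is the likely problem.

The most informative fallback is to run cytoplasmic extracts on 10 to 50% sucrose gradients and blot for the factor. A shift from free to subunit-bound fractions reveals failed release even when images look unchanged. Include a nuclear marker, because leaked nuclear particles can mimic that result. If binding is unchanged despite strong depletion and a working positive control, the protein is probably dispensable for recycling under those conditions.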